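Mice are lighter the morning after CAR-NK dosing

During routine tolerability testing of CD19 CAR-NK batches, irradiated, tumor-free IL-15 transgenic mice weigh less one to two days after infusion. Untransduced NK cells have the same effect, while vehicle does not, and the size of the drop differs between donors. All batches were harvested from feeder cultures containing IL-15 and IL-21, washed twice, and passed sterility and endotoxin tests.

Suspect activation carried over from expansion, which survives washing. Raised plasma human IFN-γ supports this reading. Seek veterinary advice for affected mice and apply humane endpoints.

For subsequent batches, wash out the cytokines 48 hours before dosing and keep the cells in RPMI with 10% serum alone. Check for falling CD69 and preserved viability. Host IL-15 supports the cells once infused. Evidence for this rest is slim and may not extend to CAR products, so pilot each donor and recheck killing. If weights still drop, try four days or another donor.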